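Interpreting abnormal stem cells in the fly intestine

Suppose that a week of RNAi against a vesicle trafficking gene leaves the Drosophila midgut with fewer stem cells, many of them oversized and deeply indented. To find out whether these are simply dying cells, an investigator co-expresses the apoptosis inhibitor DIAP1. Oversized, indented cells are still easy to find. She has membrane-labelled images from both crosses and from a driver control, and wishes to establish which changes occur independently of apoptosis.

Intestinal stem cells can grow larger in response to DIAP1 alone, and large cells tend to have more convoluted outlines regardless of genotype. A comparison with the driver control may therefore credit the RNAi with changes caused by the inhibitor. Subtracting the DIAP1-only mean is unreliable, since knockdown can strengthen the dependence of shape on size. Proceed as follows.

1. Image four age-matched groups: control, DIAP1 alone, RNAi alone, and RNAi with DIAP1. Establish that the inhibitor is active, for instance by showing that fewer stem cells disappear.
2. Record area, aspect ratio (major/minor axis) and form factor (4π × area/perimeter²). Both indentation and elongation reduce form factor, so interpret it together with aspect ratio.
3. Examine the area distributions. An apoptosis-independent effect on size is supported only when the combined group exceeds DIAP1 alone. Equal enlargement permits no conclusion.
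4. Plot form factor against area and obtain Spearman's correlation for each group. Matching is unnecessary if shape is unrelated to area or the area distributions agree.
5. Otherwise, choose a size band occupied by all groups, and confirm that areas inside it are comparable. State the cell numbers, as large control cells may be scarce.
6. Inside the band, apply Mann–Whitney tests to gut medians. The combined group is compared with DIAP1 alone for persistence, and with RNAi alone for rescue.
7. Repeat with different boundaries. Present the full data as well, because growth may be a real part of the phenotype.

When RNAi cells of equal size are similarly indented with or without the inhibitor, and more indented than DIAP1-only cells, apoptosis is unlikely to be the principal cause. Non-apoptotic death is not excluded.

The enlargement by DIAP1 is unexplained and rests on little evidence. Steps 3 and 4 show whether the two effects are present, and should be repeated for any other tissue, inhibitor or shape measure.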